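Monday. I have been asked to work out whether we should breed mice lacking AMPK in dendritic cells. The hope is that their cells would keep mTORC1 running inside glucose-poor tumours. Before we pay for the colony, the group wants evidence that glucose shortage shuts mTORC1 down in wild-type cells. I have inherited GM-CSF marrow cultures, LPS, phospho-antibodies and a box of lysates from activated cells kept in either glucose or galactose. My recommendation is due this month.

Blotting the box would be quickest, but what would it tell me? Activated dendritic cells in galactose stop producing the nitric oxide that blocks their respiration. Their mitochondria then supply enough ATP that AMPK never engages and mTORC1 carries on. I could see steady pS6K and cancel the colony for the wrong reason. The decision has to rest on cells given less glucose and no sugar in its place.

I will start with 8 hours of LPS in normal medium, since early activation requires glycolysis. Then I will wash and move the cells into media with dialysed serum for about 20 hours.

My main series will be 10, 2, 1, 0.5 and 0 mM glucose. HIF1α should already fail to accumulate at 2 mM, but I must locate the mTORC1 threshold myself. A well with 20 nM rapamycin will show me what off looks like. I will keep 10 mM galactose to separate energy stress from other glucose needs, and add a well with both sugars, which should match glucose alone unless galactose has effects of its own.

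I need pACC, pS6K, pS6 and HIF1α from the same lysates. In low glucose I expect pACC to climb as pS6K and pS6 drop, and I must confirm that the cells are alive. In galactose those three should barely move. HIF1α should vanish in both, since it also needs glucose by an unresolved route, so it cannot stand in for mTORC1. I will check its activity with Phd3 mRNA, because Hif1a mRNA does not follow the protein.

On the flux analyser, galactose should reduce glycolysis (basal acidification minus acidification after 2-deoxyglucose) and raise ATP-linked respiration (basal oxygen consumption minus consumption after oligomycin).

These expectations come from qualitative blots in one culture system about a day after activation. I cannot extend them to the first few hours, and hypoxic cells might activate AMPK even in galactose, so any low-oxygen follow-up needs its own pACC blot.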